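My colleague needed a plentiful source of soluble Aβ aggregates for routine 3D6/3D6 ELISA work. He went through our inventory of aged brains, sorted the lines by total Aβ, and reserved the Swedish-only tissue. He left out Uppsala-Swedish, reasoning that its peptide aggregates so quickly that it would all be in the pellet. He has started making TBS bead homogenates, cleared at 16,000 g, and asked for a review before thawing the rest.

The excluded line may be the best one for this preparation. Whether deposited Aβ pellets depends on both plaque compactness and spin force. Dense Swedish-only cores count heavily towards total Aβ but should mostly sediment. Loose Uppsala-Swedish deposits probably shed fragments that survive a 16,000 g spin. Rapid aggregation can thus deplete small oligomers while leaving a large extractable reserve. His choice would be better suited to a 100,000 g protocol, where the ranking can flip.

Support for this is narrow, so he should check before committing tissue. He should prepare both lines identically, recentrifuge a portion of each supernatant at 100,000 g, and assay all portions in dilution series. The better source is the one whose 16,000 g supernatant volume, multiplied by the dilution factor reaching his target signal, is larger.

He should also compute 1 − C100/C16 from the paired concentrations. A high value means the extract is largely a suspension, which needs mixing during dispensing and no further clearing. He should repeat the comparison if he changes antibodies.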